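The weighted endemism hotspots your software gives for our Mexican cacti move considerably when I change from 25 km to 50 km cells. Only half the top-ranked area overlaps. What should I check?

Most likely this is a real effect of scale. Weighted endemism usually divides each species' contribution by the number of cells it occupies, and coarsening changes those counts unevenly. A cactus in four 25 km cells may occupy one 50 km cell or still four. Larger cells also pool neighboring valleys with different endemics, favoring areas of high turnover.

I'd check these in order:

- Test the cutoff. Sum the 25 km scores into the 50 km cells, calculate a Spearman correlation across occupied cells, and compare the top 5, 10 and 20% by area. If the correlation is high and the lost hotspots sit just below the threshold, the cutoff is exaggerating the change, so show continuous scores.
- Look for sparse sampling if you used points. Gaps make species look too restricted at 25 km, and heavily collected localities stand out. If scores closely track record counts, favor 50 km or use buffered points or range polygons.
- Shift the grid origin by half a cell at each resolution. If hotspots move about as much as before, boundary placement is responsible, and averaging several offsets or using a moving window will help.
- Confirm that the runs match. Both need nested grids in the same equal-area projection and the same index, since corrected weighted endemism divides by richness and is unstable in species-poor cells. With polygons, a cell-center rule can drop tiny ranges altogether, so compare species totals and use fractional cover if any vanish.

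The quickest diagnostic is to list the species contributing most to five hotspots that moved. If one or two single-record species dominate, verify their names and coordinates. If well-documented endemics are being pooled, it's scale.

Undercollected species can create false hotspots even when buffered. If they dominate, damp the weights with 1/(A + c), where A is range area. Try widely spaced constants, such as 0, 5,000, 15,000 and 60,000 km², and keep the smallest that fades isolated specks while preserving known centers. Many cacti have truly tiny ranges, so you may need little or no damping.

If the differences persist, report both resolutions and treat the shared hotspots as your most robust result. Use 25 km for the main map only if sampling and coordinate precision support it, and label the remaining hotspots as scale dependent.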